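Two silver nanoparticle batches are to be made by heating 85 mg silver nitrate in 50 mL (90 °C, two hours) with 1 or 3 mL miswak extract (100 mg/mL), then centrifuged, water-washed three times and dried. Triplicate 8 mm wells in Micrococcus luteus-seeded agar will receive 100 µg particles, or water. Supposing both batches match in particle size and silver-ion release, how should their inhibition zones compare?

Each reaction starts with about 54 mg of silver and either 100 or 300 mg of extract. More extract may convert more of the silver, but unreacted silver nitrate and soluble plant compounds leave with the supernatant and three washes. Because each well receives a fixed 100 µg, differences in yield do not alter the dose.

The dried solid need not be pure silver, however. It can retain an organic coating, and chloride from miswak can form silver chloride, so the 3 mL batch could contain less silver per microgram. This would matter if it substantially changed the supply of dissolved silver. In agar, the particles stay mostly near the well and diffusing ions produce the zone, and ion release is stipulated to match. Zone size also varies only roughly logarithmically with dose, so a modest remaining difference would barely register. Binding by chloride and proteins in the agar affects both batches alike.

Retained plant antimicrobials could add activity, but a few tens of micrograms at most of washed, bound material is unlikely to diffuse far enough to rival the silver.

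The two batches should therefore give essentially equal inhibition zones against Micrococcus luteus, with no inhibition around the water wells. Tripling the extract should not enlarge the zone.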